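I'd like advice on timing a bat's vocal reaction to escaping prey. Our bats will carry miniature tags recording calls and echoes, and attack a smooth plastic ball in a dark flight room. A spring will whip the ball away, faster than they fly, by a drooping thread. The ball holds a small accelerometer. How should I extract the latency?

The drooping thread means that your escape has two stages, taking up slack and then travelling. An onboard sensor responds to both, whereas a distant observer may detect only the second, so the earliest recorded motion can predate the stimulus.

Tightening will probably twist your ball with little effect on its echo, making the bats seem slow if you count from acceleration onset. On porpoise rigs this head start can be about 100 ms. In air its size needs measuring, and bats may detect the thread itself.

Build an echogram from each bat's tag, using the speed of sound in air, and take zero at the apex of the V where the ball's range turns upward. Inspect the preceding echoes for changes in strength or slope. If the turn is rounded, or responses come at or before zero, also report latency from the first slope change. Let the accelerometer supply pull strength.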